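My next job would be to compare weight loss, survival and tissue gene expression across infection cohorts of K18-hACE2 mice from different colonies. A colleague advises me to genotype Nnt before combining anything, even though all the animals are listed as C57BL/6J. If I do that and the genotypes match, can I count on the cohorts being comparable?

No. I can count on genotyping to tell me their Nnt status, which the label cannot do. Whole cohorts of Jackson-derived K18-hACE2 mice can express the exon 9 that C57BL/6J lacks, so the advice protects me from misclassifying all of them.

A match covers just one locus, though. Offspring of one cross to C57BL/6N lose less weight and survive SARS-CoV-2 better than mice on C57BL/6J. Nnt may play a part, but other genes could account for that, so I also need each colony's breeding history.

I'll test the breeders and any purchased mice with a PCR that tells the two alleles apart, running known intact and deleted DNA beside them. Pups of two verified deletion homozygotes need no test. Wherever the intact allele is segregating, I'll type every individual.

Then I'll lay out genotype by colony and experimental group. If it varies independently, it becomes a covariate, and if it follows the groups, I'll report confounding. If it matches throughout, I'll record that and still make my comparisons within each colony.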